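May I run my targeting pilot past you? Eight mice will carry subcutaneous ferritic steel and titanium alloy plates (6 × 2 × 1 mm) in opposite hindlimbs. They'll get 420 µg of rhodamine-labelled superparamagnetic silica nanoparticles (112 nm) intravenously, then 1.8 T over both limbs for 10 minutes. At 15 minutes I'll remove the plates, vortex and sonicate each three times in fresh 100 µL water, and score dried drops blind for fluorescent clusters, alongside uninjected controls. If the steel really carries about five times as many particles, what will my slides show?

Let's follow the particles from plate to slide. First we have to get them off, and some will stay stuck. Equal fractional losses from both metals preserve the ratio, so to erase a fivefold difference, steel would have to release its particles only a fifth as efficiently as titanium. Could magnetism do that? Ferritic steel is magnetically soft and retains little magnetization outside the field, while superparamagnetic particles keep essentially no moment of their own. With three rounds of vortexing and sonication, such lopsided recovery is unlikely.

Then we dry the drops. We won't resolve individual 112 nm particles, and drying gathers them into clumps and edge rings, so cluster scores won't scale exactly with particle number. But both washes dry the same way, and fivefold more material should still give more or brighter clusters. Uninjected controls show us how much is autofluorescent debris.

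So we should expect clearly higher scores from steel than from the paired titanium plate in most mice, with the first wash usually richest, sparser clusters from titanium, and little in the uninjected controls. We can report greater particle accumulation on steel, without expecting the scores themselves to differ exactly fivefold.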